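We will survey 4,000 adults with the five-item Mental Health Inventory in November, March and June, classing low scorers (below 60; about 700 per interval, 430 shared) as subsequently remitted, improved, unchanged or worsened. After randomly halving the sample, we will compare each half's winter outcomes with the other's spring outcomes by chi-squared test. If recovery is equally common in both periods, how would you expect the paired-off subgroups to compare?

A respondent who scores below 60 in November lives through the winter and is reassessed in March. If still low, that person also starts the spring interval, as about 430 people do. Comparing all winter outcomes with all spring outcomes would count these people on both sides. After halving, each person belongs to only one side of a given comparison, so the independence required by the chi-squared test holds. Allocation changes nothing that the respondent experiences.

One particular split could nevertheless put more persistently distressed people in one half. Each subgroup will contain about 350 low scorers, so the standard error of a difference in remission is at most roughly 4 percentage points. A gap of about 7 to 8 points would be needed for significance on that outcome. Such gaps are uncommon, and they are exactly the sampling variation that the test allows for. The split adds noise without favouring either season.

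A respondent may also be caught in an unusually bad month and rebound by the next survey. This regression to the mean inflates apparent recovery, but both intervals select people by the same threshold at their own start, so it operates in both. Spring entrants include those who failed to recover in winter, but November entrants likewise include people with longstanding distress. Neither feature creates an evident imbalance, particularly when equal recovery is the premise.

The paired-off subgroups should therefore look alike, with similar proportions remitted and improved and, provided deterioration is also no more common in one period, similar proportions unchanged and worsened. Differences of a few percentage points are expected, and both chi-squared tests will most likely be non-significant, each with about a 5% chance of a false positive. The two comparisons share respondents, so their agreement is a consistency check rather than independent replication.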